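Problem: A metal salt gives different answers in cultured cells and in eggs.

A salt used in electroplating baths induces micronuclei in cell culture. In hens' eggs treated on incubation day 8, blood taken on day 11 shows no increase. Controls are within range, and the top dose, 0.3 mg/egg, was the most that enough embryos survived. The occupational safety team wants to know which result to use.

Move the application to day 9 and establish the maximum dose again, testing above 3 mg/egg if the salt dissolves. Day-8 deaths below 1 mg/egg can mask a genotoxin, as happens with benzo[a]pyrene, whereas embryos one day older may withstand double to ten times the amount.

Run controls and at least three levels, up to the highest leaving 40% alive, and collect blood on day 11. Treat only once, since three daily treatments offer no established gain in detection. This remedy rests on few chemicals, so repeat any positive lacking a dose trend.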